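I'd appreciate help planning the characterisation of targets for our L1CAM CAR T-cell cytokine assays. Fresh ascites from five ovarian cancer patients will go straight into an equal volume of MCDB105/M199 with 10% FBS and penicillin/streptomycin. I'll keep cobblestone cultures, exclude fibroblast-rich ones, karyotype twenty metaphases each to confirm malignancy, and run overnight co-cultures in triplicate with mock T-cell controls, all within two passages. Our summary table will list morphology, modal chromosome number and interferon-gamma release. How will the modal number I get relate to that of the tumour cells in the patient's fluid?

For cultures confirmed as malignant, the modal number should be the same as, or very close to, that of the dominant dividing tumour population in the patient's ascites. Expect it to differ between patients, often lying well away from 46, with some scatter among the twenty spreads from each culture.

Chromosomal changes can arise in culture, but to move the mode, a new variant would have to take over much of the population. Two passages amount to only a handful of doublings, roughly three to six, starting from many cells. A variant arising in one cell cannot become dominant in that time, and independent segregation errors mostly broaden the distribution around the existing mode. Substantial drift is a concern for lines maintained over many passages. Likewise, normal cells will not acquire a shared, complex aneuploid karyotype so quickly, so clonal abnormalities of that kind can be attributed to the patient's tumour.

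Ovarian carcinomas are often chromosomally unstable, so counts a few chromosomes either side of the mode are expected, and some low counts will simply be broken spreads. Twenty metaphases is a standard number for identifying the main clone. List the mode with its range and passage number, and treat it as representative of the tumour cells you collected.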